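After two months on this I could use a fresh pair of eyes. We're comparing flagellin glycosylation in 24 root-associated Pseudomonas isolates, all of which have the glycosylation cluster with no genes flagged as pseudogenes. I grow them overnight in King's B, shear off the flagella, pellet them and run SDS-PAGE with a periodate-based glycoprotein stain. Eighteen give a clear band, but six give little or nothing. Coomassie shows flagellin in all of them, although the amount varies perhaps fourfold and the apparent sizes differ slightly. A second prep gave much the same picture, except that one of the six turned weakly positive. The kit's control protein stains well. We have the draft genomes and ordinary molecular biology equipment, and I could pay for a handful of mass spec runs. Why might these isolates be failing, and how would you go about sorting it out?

I suspect most of the six are glycosylated and the stain is missing them. Fourfold variation in loading, plus one isolate turning weakly positive, suggests you're near the detection limit. The kit control is probably heavily glycosylated, so it says little about sensitivity for flagellin.

First, rerun the preps with equal flagellin by Coomassie densitometry, aiming for 2 to 5 micrograms per band, plus a fourfold higher load of the six. Include a twofold dilution series of a good positive. If the negatives appear, you need more material or a more sensitive fluorescent stain such as Pro-Q Emerald. For poor yields, try late exponential cultures started from the edge of a swim plate.

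Any that remain negative may carry fewer sugars, or sugars that periodate can't oxidise. The reaction generally needs adjacent free hydroxyls, and Pseudomonas flagellin glycans can include methylated and acylated deoxy sugars that lack them. Compare cluster gene content and flagellin sequences across all 24, and see whether the negatives group together. The size differences won't settle it, because the proteins themselves can vary in length.

The third possibility is that glycosylation really is off. Annotation can miss a damaging substitution or a frameshift, so align the transferases against those of your positives, looking for truncations, contig breaks and homopolymer tracts. Note any tract length found only in negatives, even if it's in frame, since one amino acid more or less can sometimes disable an enzyme. That's only a lead unless a positive's allele restores glycosylation. Confirm anything suspicious by Sanger sequencing from the culture you prepped. Test several single colonies of the isolate that changed, in case it's a mixed or switching population.

I'd spend the mass spec money on intact protein masses for one positive and three persistent negatives, after asking the facility how to desalt them. Compare each with the mass predicted from its own gene, allowing for loss of the initial methionine. An excess of hundreds to thousands of daltons points to glycan, whereas a match means it's essentially unmodified. Keep a run or two for LC-MS/MS of digested gel bands, which can confirm glycopeptides or rescue an uninterpretable spectrum.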